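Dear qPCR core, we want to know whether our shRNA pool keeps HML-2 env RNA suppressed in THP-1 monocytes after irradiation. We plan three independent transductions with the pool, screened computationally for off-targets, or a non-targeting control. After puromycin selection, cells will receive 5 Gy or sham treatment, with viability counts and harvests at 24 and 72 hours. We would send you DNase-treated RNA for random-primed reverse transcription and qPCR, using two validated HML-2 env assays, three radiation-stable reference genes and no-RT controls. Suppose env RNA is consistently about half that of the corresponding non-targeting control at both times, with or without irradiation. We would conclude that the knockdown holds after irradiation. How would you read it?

For this result to mislead us, something would have to halve the measured env signal in irradiated cells after the shRNAs had stopped working. Genomic DNA deserves a look because HML-2 has many copies, but DNase and clean no-RT controls would address it, and contamination would tend to hide knockdown. Shifting normalisation is unlikely with three radiation-stable references. Radiation may induce HML-2 or kill cells, but each culture is compared with an equally irradiated control, and viability counts would reveal substantially unequal survival.

The step those checks cannot see is the random priming. HML-2 loci can be transcribed in both directions, and our cDNA merges sense env RNA with antisense RNA that the guides do not target. Both assays would share that blind spot. However, untargeted antisense RNA would add signal to both arms and pull the ratio towards one. If it surged after irradiation, we would see an apparent loss of knockdown. To conceal a real loss, it would have to fall selectively in the shRNA cells by a compensating amount at both harvests, which seems unlikely.

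Similar reasoning applies to the mixture of loci. Radiation could induce copies that escape the pool, but if our assays detect them, the ratio should again rise. Copies missed by both assays remain possible, although two validated assays make that less worrying, and the claim does not depend on every provirus being silenced. Nor does it depend on Env protein falling, since the question concerns RNA.

I would go ahead as planned and read the result as you do, with fairly high confidence. The pool keeps measured HML-2 env RNA at about half the matched control level at 24 and 72 hours after 5 Gy. That holds even if irradiation raises expression in both arms, and the risk of an artefact producing this pattern is low.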